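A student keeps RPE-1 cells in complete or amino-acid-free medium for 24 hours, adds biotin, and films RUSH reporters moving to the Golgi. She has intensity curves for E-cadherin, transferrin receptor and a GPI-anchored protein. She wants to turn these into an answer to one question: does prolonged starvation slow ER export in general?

Each molecule must first come off its hook and then travel. As a simple model, give release a rate a and transport a rate b. The hooked fraction H and free fraction U obey dH/dt = −aH and dU/dt = aH − bU. For unequal rates, the fraction that has arrived is

F(t) = 1 − [b exp(−at) − a exp(−bt)]/(b − a).

Swapping a and b leaves F unchanged, so even a perfect curve cannot identify which step slowed. Her three reporters share biotin uptake and unhooking, and a fall in a would delay them all. She therefore needs to change the release step in one assay and remove it in another.

1. To change it, she adds a fluorescent secretory cargo fused to self-aggregating mutant FKBP, released by 50 µM synthetic FKBP ligand. Each trigger goes into the condition's own medium.

2. To remove it, she images ERGIC-53, SNAP-tagged at its native locus, every few seconds under inclined illumination. She aligns new peripheral puncta at appearance and compares initial intensity slopes. Recycling makes this a proxy for export.

3. She runs every assay fed and after 2 and 24 hours of starvation, starting with about 20 cells per condition and three independent experiments. Brief starvation tests whether each assay detects slowing.

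4. For released cargoes, she records Golgi intensity G each minute until its peak, using a marker to locate Golgi fragments. She fits (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if residuals require it. The half-time, ln(2)/k, can still reflect both steps.

5. She reports starved-to-fed ratios with confidence intervals for each assay.

Only slowing in all three assays supports a general defect. Both added cargoes can look normal at 24 hours while RUSH remains delayed, which indicates a cargo- or assay-specific effect without proving that release caused it. How widely such recovery occurs is uncertain, so her own time course must decide.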